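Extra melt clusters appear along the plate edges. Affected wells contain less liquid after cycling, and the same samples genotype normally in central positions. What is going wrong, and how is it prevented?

The edge wells are evaporating, almost certainly through an imperfect seal. Water loss concentrates salts and dye, shifting the melt, usually upwards, so the software creates extra clusters.

Work through these in order:

1. Improve the sealing. Use optical film made for your plate, keep the rims dry, and press firmly with an applicator, especially around the perimeter. Heat sealing is better still if available.

2. Check the plate fit. Plates that warp or sit at the wrong height lose lid pressure at the edges, so use the recommended type, preferably with a rigid frame, and any required adapter or compression pad.

3. Check the heated lid. It should close evenly and reach its specified temperature, usually about 105 °C. Persistent loss on one side suggests it needs servicing.

To confirm the fix, dispense one complete reaction mix, including DNA, into edge and central wells, spin down and run it. Volumes should stay equal and the curves should form one cluster.

If losses continue, increase the reaction from, say, 10 to 20 µl, add a mineral oil overlay if your instrument allows it, or fill the outer wells with water and use only the interior. Rerun the affected samples, since software temperature shifting can erase real differences between homozygotes.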